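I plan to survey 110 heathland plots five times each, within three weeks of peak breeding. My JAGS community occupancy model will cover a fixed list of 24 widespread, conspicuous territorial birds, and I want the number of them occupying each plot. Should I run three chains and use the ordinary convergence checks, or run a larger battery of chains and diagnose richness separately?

Movement between visits would be most people's concern, but three weeks is a reasonably closed period for birds holding territories.

Your design does resemble a troublesome one, in which richness is estimated from a survey that misses almost nothing. In data-augmented JAGS models with a Beta(0.001, 1) inclusion prior, such surveys can give R-hat for total richness above 1.5, even infinity, whereas sparse ones tend to converge on wide, often inflated estimates. The indicators that admit unseen species mix very slowly, possibly because they can switch only while a species occupies no sampled site.

That trouble needs inclusion indicators, and a fixed list has none. All 24 species belong to your model at every iteration, and plot richness is simply the sum of their occupancy states.

Take the first option. Run three chains, check R-hat, traces and effective sample sizes as usual, and report each plot's posterior mean and interval.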